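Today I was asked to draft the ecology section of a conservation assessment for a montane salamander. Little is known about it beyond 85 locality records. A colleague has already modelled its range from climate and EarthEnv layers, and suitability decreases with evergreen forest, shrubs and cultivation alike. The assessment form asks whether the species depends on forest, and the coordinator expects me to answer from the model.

It would be easy to answer no, but I can't find any class that this animal responds to positively. It also lives on cloudy slopes, where satellite classifications often go wrong. Because EarthEnv pools several classifications, unbroken forest could receive a modest forest score simply because some of them called it scrub. I could end up dismissing the very habitat the salamander needs.

So I'll download every land class, set open water aside, and keep the top score in each cell as an index of certainty. Then I'll see whether the predicted strongholds line up with its low patches, and whether the 85 localities score below the background sample. That relative comparison will have to serve, as there is no agreed dividing line.

If they do score lower, I'll enter forest dependence as unresolved, and I won't substitute "forest edge" either. Real patchwork, stunted vegetation that suits no category and plain mislabelling would all remain possible. Computing Shannon diversity from these layers would just count the disagreement again. Collectors' site descriptions or independent aerial photographs could tell me what is actually there, so I'll request those now.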